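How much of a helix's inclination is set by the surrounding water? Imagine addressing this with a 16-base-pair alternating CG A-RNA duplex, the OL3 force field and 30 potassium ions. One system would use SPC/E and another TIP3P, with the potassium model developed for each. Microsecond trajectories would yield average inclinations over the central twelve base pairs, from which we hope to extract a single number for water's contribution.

Every trajectory reflects two choices. Let x be +½ for SPC/E water and −½ for TIP3P, and let y take the same values for their respective ion sets. Any four resulting means can be written as

I(x,y) = m + Wx + Py + Cxy,

where m is the overall mean, W the average water effect, P the average ion effect and C their interaction.

The proposed systems both have x = y, so their difference is I(+,+) − I(−,−) = W + P. Reading this as W requires P to vanish. In this duplex, however, P supplies much of the roughly 1–2° gap.

To isolate P, simulate the two crossed systems as well, retaining the same box size and all 30 ions. Then

I(+,+) − I(+,−) = P + C/2,

I(−,+) − I(−,−) = P − C/2.

One swap alone leaves the interaction mixed in, whereas the mean of both is exactly P. Calculate that mean, subtract it from the matched gap, and report the resulting W as water's average contribution.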